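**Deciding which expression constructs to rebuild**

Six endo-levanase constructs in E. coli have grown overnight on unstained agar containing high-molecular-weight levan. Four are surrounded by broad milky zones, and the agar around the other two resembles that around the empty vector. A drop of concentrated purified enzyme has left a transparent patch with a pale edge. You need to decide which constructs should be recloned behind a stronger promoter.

Those four milky zones may already signal good activity. Partly digested levan can turn agar cloudy, so demanding transparency could mean rebuilding working constructs. Before recloning, melt plugs from each zone, distant agar and the vector control at 100°C. Run 0.5 µL of each on silica thin-layer plates with levan and fructo-oligosaccharide standards, then stain for sugars. Keep constructs whose zones alone show an oligosaccharide ladder. This appearance is not established for every enzyme, so test lysates of the remaining two for reducing-sugar release before replacing them.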